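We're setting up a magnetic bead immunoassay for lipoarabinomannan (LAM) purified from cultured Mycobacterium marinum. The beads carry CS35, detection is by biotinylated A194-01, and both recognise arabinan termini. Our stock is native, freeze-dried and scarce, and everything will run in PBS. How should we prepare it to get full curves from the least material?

Your whole signal depends on one kind of site, on a molecule still carrying whatever the cell attached to it. Occupied sites can go unseen even by excellent antibodies. The immune receptor Siglec-1 binds sugars on its own cell, and one high-affinity antibody undercounts it until those sugars are clipped off.

In LAM, the likely cover is succinate esters on the termini. If yours has them, you would waste stock and might blame the beads.

In plate ELISAs with your pair, mild alkaline deacylation lowers the saturating concentration about 8- to 10-fold, probably by freeing those termini. The accompanying loss of anchor lipids hurts direct coating, but causes no net penalty with antibody capture. For your species and beads, a gain is only a suspicion, so test an aliquot.

Mix it with an equal volume of 0.5 N NaOH, try two hours at 37 °C, neutralise and desalt. Give a second aliquot premixed acid and base. Match recovered carbohydrate, titrate both, and adopt the treatment if it reproducibly lowers the half-maximal concentration.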